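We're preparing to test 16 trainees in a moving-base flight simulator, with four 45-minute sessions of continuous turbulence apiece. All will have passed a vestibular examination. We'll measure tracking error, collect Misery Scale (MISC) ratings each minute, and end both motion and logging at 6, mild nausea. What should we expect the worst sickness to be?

An undetected balance disorder is the familiar concern, but your examination makes that unlikely. What catches my eye is that observation ends at the same moment as exposure. A record cut off at a threshold tends to show that threshold as its maximum, however quickly worse states follow.

Your files may thus top out near 6 while trainees vomit just afterwards, making the protocol look gentler than it is. With sustained fore-aft motion and no vision, approximately a quarter of people tested repeatedly retch or vomit within 30 seconds of that score, sometimes following a plateau. The cause is unknown, the evidence slim, and your rate may differ.

Mild nausea is no dependable ceiling, so if your turbulence brings nearly everyone to 6, provisionally allow for about four of your 16 to retch or vomit, and prepare consent and cleaning for more. Check in a pilot that keeps logging after motion stops. If vomiting is unacceptable, try stopping before nausea, at 5 or even 4, with changes reported immediately, though neither guarantees prevention.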